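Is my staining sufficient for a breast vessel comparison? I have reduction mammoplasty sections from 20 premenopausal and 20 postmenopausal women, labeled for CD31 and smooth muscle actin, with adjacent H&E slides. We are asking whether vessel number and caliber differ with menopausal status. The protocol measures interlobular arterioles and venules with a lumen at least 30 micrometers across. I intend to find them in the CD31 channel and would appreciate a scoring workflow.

Your 30 micrometer cutoff in interlobular stroma limits the measurement to larger vessels, which are ordinarily CD31-positive. The staining you have is sufficient.

CD31 can mislead in normal breast when the count includes the tiny capillaries inside lobules. These often display CD36 with no detectable CD31 or von Willebrand factor, making normal tissue seem poorly vascularized beside carcinoma. For that comparison, you would count validated vessels positive for either CD36 or CD31. Those capillaries fall outside your protocol by both size and location, so recovering them would add nothing to your totals.

I would score the slides this way.

1. Hide menopausal status from whoever does the measuring.
2. Draw the interlobular compartment with help from the H&E, excluding lobules and damaged tissue. Decide beforehand whether fat belongs in the reference area.
3. Score the whole compartment, or sample it on a grid with a random start.
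4. Define CD31 positivity using a negative control, and identify lumens with a stained lining.
5. Measure each lumen's short axis to limit the effect of oblique cuts. Keep profiles measuring at least 30 micrometers.
6. Classify them as arterioles or venules from wall structure and actin staining.
7. Divide each count by the sampled area, and calculate median caliber. Compare groups with each woman as one observation.

The reference area deserves the most care, because fat replacement after menopause can change density without any change in vessel number. Report the fat fraction alongside your results.

Reports of breast vessel staining vary between labs, so compare a few fields with the H&E to confirm that qualifying vessels are labeled in your hands. Then go ahead, and state the size cutoff whenever you quote a density.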